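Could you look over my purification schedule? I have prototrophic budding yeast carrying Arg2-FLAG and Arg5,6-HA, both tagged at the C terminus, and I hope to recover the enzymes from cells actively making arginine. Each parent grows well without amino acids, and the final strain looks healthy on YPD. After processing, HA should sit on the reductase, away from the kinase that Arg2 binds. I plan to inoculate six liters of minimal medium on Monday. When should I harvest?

Hold off on the six liters, because you may have almost nothing to harvest. Those two tag positions can jointly cause arginine auxotrophy, which YPD would mask. Your reading of the processing is reasonable, yet the combination can fail anyway. Each tag may weaken a larger assembly, so known contacts cannot certify the design.

Use Monday for plates. Wash the untagged strain, both parents and independent isolates of the double. Adjust them to OD 0.5 and spot tenfold dilutions on YPD and on minimal agar with and without 1 mM arginine. The warning sign is that only the double needs arginine.

If it grows, try a small minimal culture and calculate doublings as log2(final OD / starting OD). Stored nutrients might provide one or two, so require continued growth after redilution.

If it fails, purify from the parents separately, or relocate a tag and retest. Adding arginine would give you cells with a defective, repressed pathway.

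This warning rests on plate growth in one background, and your epitopes may differ. Repeat the checks in any mutant, since the vulnerable pair can change with genotype.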